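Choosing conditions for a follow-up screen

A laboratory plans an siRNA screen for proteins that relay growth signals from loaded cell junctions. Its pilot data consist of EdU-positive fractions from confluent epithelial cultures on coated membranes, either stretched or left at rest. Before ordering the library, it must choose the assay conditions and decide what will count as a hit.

A screen needs a visible response to disrupt. Stretch can conceal junctional growth inhibition by activating focal adhesion kinase (FAK), even where focal adhesions look absent, so true relays could be missed. Repeat the pilot with vehicle and with FAK inhibited in both stretched and resting cultures, from two hours before stretch onward. Under inhibition, require a stretched-to-resting EdU ratio below one that α-catenin knockdown returns toward one. Then seek hits that do likewise, keeping the inhibitor present. Because laboratories' findings conflict, first confirm that stretch activates FAK in your cells and that the drug blocks it.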